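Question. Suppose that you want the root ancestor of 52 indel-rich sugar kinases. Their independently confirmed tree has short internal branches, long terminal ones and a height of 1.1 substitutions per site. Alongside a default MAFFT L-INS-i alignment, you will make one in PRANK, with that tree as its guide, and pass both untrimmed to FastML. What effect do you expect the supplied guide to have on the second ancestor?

Model answer. A mistaken guide could imprint false groupings on the alignment, but this tree has independent confirmation.

A subtler issue is that a good input is being trusted to improve one particular part of an approximate calculation. Gains overall can coexist with losses in that part. In simulated families of this shape, the correct guide tree helps PAGAN and Clustal Omega at most nodes but harms them near the root, for unknown reasons.

That penalty requires a susceptible aligner, however, and the only program receiving a guide here is PRANK, which benefits at every depth.

I therefore expect a better root than default PRANK would give, though probably a somewhat less accurate one than MAFFT's. Supply the tree as planned, use it for both reconstructions, and compare the two ancestors as usual.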